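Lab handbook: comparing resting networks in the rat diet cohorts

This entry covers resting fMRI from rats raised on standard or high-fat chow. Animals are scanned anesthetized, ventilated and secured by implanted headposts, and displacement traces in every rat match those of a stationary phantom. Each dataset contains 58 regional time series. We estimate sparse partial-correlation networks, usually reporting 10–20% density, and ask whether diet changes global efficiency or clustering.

When subjects differ in head movement, graphical lasso metrics tend to track it at about 5–25% density, and only denser graphs are largely spared. The remedy then is to regress out the global signal before fitting, because adding it as a node leaves the dependence in place. Our rats, however, register no more displacement than a stationary object. There are no movement differences to correct, so use the ordinary pipeline.

1. File the displacement trace and physiological log with each scan. These document that the animal was stable and that the session belongs under this protocol.

2. Regress out slow drift and the white matter and cerebrospinal fluid signals. Scanner instability and physiological noise occur even in a motionless head.

3. Standardize each regional series to zero mean and unit variance. The penalty depends on scale, and regions should not be treated differently merely because their signals are larger.

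4. Pass the 58 series directly to graphical lasso. Global regression is unnecessary for motion control here, and it could distort a real, widespread effect of diet. There is no reason to add a global node either.

5. Adjust each rat's penalty to reach the same densities, including 10%, 15% and 20%. Efficiency and clustering depend on edge count, so animals must be compared at equal counts. There is no need to move to denser graphs.

6. Calculate both metrics and fit metric ~ diet, including design factors such as sex or cohort. Leave displacement out, because it contains only estimation noise in these scans.

7. Report the diet effect and its confidence interval at every planned density, allowing for multiple comparisons. This shows whether the conclusion depends on one setting. Interpret any effect as a difference between diet groups under this anesthetic, since anesthesia influences connectivity.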